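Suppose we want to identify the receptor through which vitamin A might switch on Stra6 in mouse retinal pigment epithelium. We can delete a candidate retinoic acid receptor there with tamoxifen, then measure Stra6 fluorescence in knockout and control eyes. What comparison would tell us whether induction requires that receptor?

Start from what happens in accumbens shell and cochlear nucleus vessels. Much Stra6 staining survives endothelial RARγ deletion in chow-fed mice, although most early induction requires RARγ. Standing signal and induction can thus give different answers.

Write the signal as S = B + I, where B is the level without dietary ligand and I is the increase on supplying it. On lifelong chow, I reflects exposure both before and after deletion, and one endpoint cannot separate the two.

To make all of that exposure follow deletion, withhold vitamin A, delete, and then refeed. To obtain B, leave some mice of each genotype depleted. Then:

I = S(refed) − S(depleted).

Fraction of induction lost = 1 − I(knockout)/I(control).

This fraction covers only the refeeding period. Cells escaping deletion can shrink it, so check stained cells for the targeted exon.

The denominator must also be clearly positive, which cannot be assumed in the eye: choroid plexus Stra6, for example, does not fall with depletion. Begin with wild-type eyes, and breed the knockout cohort only if diet lowers and restores their signal.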